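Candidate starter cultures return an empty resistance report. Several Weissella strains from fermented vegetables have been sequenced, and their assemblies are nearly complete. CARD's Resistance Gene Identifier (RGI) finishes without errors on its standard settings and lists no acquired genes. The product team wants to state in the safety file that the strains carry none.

An empty report shows only that nothing passed CARD's bitscore cutoffs. These can be tight enough to conceal an intact gene with 99% identity among the unreported Loose hits.

Repeat the search with `--include_loose`. Shortlist matches of at least 80% identity and 80–120% of reference length that align over most of the reference. These limits are unvalidated, so examine borderline cases. Cross-check each strain in ResFinder, allowing imperfect matches, and use direct alignment for discrepancies. If nothing survives, write "not detected" and state the software versions, database versions and thresholds.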